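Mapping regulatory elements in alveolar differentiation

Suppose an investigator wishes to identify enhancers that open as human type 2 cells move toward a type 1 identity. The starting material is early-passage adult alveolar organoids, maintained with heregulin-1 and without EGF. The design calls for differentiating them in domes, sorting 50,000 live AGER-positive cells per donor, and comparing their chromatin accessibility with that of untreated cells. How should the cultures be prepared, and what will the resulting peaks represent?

An accessibility profile describes only the cells that survive preparation. The customary differentiation medium, which contains a LATS inhibitor and omits the Wnt activator and growth factors, gives strong AT1 markers but small, vacuolated organoids. The omission restricts growth and is unnecessary for inducing AGER.

Instead, expand for 10 days and supply the inhibitor in complete medium for another 7, feeding every 2–4 days. For TRULI, 10 µM is a reasonable guess to verify by staining. Growth continues, and AGER-positive cells arise among SFTPC-positive ones.

These organoids still become compact, and either medium may entail a digestion approaching 30 minutes. One approach is to pipette in warm TrypLE every 4 minutes until single cells predominate. The most mature cells are possibly lost along the way, so compare AGER staining in the suspension and in intact domes. Count live positive cells per dome in a pilot that includes a few withdrawal cultures, then divide 50,000 by that yield and add a margin for sorting losses.

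Most recovered cells are intermediate in identity, and AGER does not exclude them. The peaks should therefore be reported as those of a largely transitional population.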